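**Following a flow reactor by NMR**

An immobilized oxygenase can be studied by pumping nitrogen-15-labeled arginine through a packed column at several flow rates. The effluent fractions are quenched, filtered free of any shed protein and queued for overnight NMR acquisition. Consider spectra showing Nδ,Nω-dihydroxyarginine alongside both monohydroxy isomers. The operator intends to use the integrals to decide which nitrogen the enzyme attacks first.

The integrals also reflect chemistry in the tube. Dihydroxyarginine can revert without enzyme, leaving a monohydroxy isomer the column may never have produced. A blank column supplies no dihydroxyarginine and so cannot reveal this.

Record a fresh fraction promptly with an internal standard. Keep it at room temperature and repeat the acquisition after hours, a day and a week. Any isomer gaining intensity as dihydroxyarginine fades has a nonenzymatic source. The rate is poorly established, so compare your observed decay with the time spent in collection, queuing and acquisition before assigning the first site.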